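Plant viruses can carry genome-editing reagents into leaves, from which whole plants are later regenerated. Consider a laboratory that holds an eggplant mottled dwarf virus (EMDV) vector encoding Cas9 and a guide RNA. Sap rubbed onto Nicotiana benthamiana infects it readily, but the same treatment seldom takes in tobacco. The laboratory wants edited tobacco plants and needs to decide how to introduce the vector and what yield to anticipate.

Graft an N. benthamiana scion onto a tobacco rootstock, let the union heal for seven days, and inoculate the scion. Source-sink reasoning suggests putting tobacco on top to import virus, but tobacco edits roughly three times better underneath, probably because it becomes more thoroughly infected. Evidence is limited, so compare both orientations for other hosts or viruses. Regenerate from young, symptomatic leaves on the rootstock's side shoots. Expect the fraction of edited plants to be only about half the leaf editing frequency, apparently because infected cells regenerate poorly.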